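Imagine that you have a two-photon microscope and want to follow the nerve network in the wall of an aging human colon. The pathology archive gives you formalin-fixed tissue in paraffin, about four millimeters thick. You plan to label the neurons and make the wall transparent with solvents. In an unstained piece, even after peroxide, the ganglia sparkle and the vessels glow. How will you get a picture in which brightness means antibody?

Most people would stain first and then dip the tissue in copper sulfate, because that works on slides at little cost. In a thick specimen headed for clearing, though, it takes down your labeling along with the pigment. Copper probably acts on the bound fluorophores, although nobody has proved it, and changing how you excite them is no reason to expect protection.

So put the copper first. Once the tissue is bleached and washed, leave it in the dark for three hours in ten millimolar copper sulfate, made in fifty millimolar ammonium acetate at pH five. Give it two hour-long PBS washes and one overnight. Only then do you begin immunolabeling. Will the glow creep back during those weeks? No, it stays down right through clearing.

This ordering rests on qualitative evidence, and other groups have had mixed success, so test it. Image pretreated and untreated neighbors, plus no-primary controls, with the same power and gain. At the surface and deep inside, ask separately whether background fell and whether signal above background survived.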